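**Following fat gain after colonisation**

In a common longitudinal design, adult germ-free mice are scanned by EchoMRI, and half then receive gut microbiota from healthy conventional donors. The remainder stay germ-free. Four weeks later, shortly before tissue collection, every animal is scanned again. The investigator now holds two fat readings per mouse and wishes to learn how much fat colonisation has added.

Each germ-free reading arises from true fat plus a variable contribution from the enlarged caecum. Colonisation shrinks that organ, so before-and-after differences can hide real gain. Subtracting caecal weight corrects only body mass, while scanning caecum-free carcasses introduces its own artefact.

Base the answer on the two groups' final depot weights. After an assistant removes each caecum, a dissector unaware of group weighs inguinal, visceral and interscapular brown fat using fixed boundaries. Compare these in grams. Support for this advice is limited, so check whether germ-free animals scan higher at matching depot weights.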